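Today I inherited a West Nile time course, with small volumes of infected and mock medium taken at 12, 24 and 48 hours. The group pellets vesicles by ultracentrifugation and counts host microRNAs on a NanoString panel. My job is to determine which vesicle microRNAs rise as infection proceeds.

My probes will ignore viral genomes, but the rotor will still pellet virions. Any host RNA associated with them could climb with titre and look exactly like the trend I am seeking.

I can exploit the virions' lower heat tolerance. Once the medium is cleared at 5,000 × g for an hour at 4°C, I will supplement it with RNase A at 1 U/mL, without detergent, and then give it an hour at 56°C. Both are necessary, because heat exposes virion RNA and the enzyme disposes of it. Surviving vesicles shelter their contents. A 15-minute spin at 3,000 × g and 4°C removes denatured protein before I collect vesicles from the supernatant and lyse the drained pellet in strong denaturant. All time points and mocks get identical handling.

I cannot assume success with ultracentrifugation or late, high-titre harvests. Working in containment, I will check untreated, heated and heated-plus-RNase pellets from the highest-titre harvest for plaques and viral RNA. Treated and untreated mocks will show how much host microRNA I sacrifice.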